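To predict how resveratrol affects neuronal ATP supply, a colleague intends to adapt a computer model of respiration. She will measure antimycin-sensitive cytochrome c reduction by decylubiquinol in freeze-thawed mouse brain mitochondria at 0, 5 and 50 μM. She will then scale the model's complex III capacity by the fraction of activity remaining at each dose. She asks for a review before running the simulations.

The weak step is treating the remaining fraction as enzyme capacity. Expect calculated activity to fall at 50 μM and not at 5 μM. That fall appears to reflect a higher antimycin-insensitive rate with no loss of total rate, so the model could predict an ATP shortage from inhibition that was never demonstrated.

Before setting the parameter, she should graph the total rate, the insensitive rate and their difference at all three concentrations in common absolute units. For each preparation, she should subtract the vehicle values and obtain confidence intervals across preparations. The change in total minus the change in background gives the change in activity and shows its source.

Substituting the total rate would not solve the problem, since a side reaction could be masking real inhibition. Oxygen consumption is a reasonable first attempt at independent evidence, although a bypass could influence that too.

Where the background is steady, she can use the subtracted value. Where it rises as the difference falls, she should leave capacity undetermined and postpone that dose's ATP prediction until independent evidence settles it.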